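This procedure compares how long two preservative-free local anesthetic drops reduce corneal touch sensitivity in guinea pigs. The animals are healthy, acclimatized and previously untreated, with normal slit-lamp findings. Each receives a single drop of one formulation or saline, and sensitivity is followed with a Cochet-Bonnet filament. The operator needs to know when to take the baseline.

1. Take the baseline just before dosing, as usual. Waiting until day 21 applies during continuous benzalkonium chloride and scopolamine exposure, when early injury and numbness give way to hypersensitivity. These animals are untreated, so no such reversal is under way.
2. Shorten the filament from 60 mm in 5 mm steps until two of three touches cause blinking, to establish each threshold.
3. Randomize, dose and retest at fixed intervals until sensitivity returns. With healthy corneas and steady saline controls, temporary numbness can be read directly as anesthesia.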